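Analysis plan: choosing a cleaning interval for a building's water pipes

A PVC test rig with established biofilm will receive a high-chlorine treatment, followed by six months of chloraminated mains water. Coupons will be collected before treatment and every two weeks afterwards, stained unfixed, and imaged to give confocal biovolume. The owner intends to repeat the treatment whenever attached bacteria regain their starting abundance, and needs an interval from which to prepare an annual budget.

The budget depends on when cells return, so the recovery curve will be built from counts and ATP. Biovolume could make the interval too long. In one chloraminated supply it is known to register chlorine losses yet fall short of reflecting high cell numbers, and large clusters can appear hollow. Dye may miss their interiors, or matrix may rebuild more slowly than cells. Neither explanation is established.

All coupons, including the baseline set, will be split. One portion will provide images and vertical sections. Its partner will be sonicated in filtered, dechlorinated tap water (50 mL, 3 minutes), scraped and rinsed (10 mL). The scraper will be sonicated separately (5 mL, 1 minute) and the liquids combined.

Total and intact cells, measured by flow cytometry, and intracellular ATP will be expressed per area and divided by their pretreatment means. We will identify when intact counts and ATP each regain a ratio of one. The earlier time will set the interval, and we will budget for 52 divided by that number of weeks in treatments per year.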